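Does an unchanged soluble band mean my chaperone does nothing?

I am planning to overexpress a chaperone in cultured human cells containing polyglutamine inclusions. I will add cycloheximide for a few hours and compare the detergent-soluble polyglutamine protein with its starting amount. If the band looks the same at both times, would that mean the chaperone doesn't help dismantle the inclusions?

Best answer: You couldn't conclude that without knowing what the band does in cells lacking the extra chaperone.

In yeast with Weak or Sc37 [PSI+], soluble Sup35 declines after translation is blocked, probably because aggregates keep taking up monomer. A 1:1 mix of the G58D mutant and wild type removes that decline, an effect you would overlook by insisting on an increase. Whether your cells have a similar baseline is something to check.

Chase empty-vector cells carrying the same polyglutamine construct alongside yours. Measure soluble and total protein at both times, and investigate degradation or sample loss if the total drops. Then calculate R = soluble after / soluble before for each culture.

If the control's R is clearly below yours, your steady band is an effect. If both are steady, you have detected no difference, although released protein could have been recaptured.

The yeast follow-up uses guanidine to inhibit Hsp104, so you would need an inhibitor validated for your own machinery. Count a higher R than the control's, lowered again by that inhibitor, as indirect support for disassembly.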